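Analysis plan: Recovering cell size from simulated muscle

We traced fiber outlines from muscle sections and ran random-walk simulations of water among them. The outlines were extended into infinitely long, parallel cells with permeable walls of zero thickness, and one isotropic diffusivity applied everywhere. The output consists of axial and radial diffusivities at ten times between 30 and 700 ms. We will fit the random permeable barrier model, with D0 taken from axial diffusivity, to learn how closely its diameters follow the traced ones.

These curves arise because walkers moving across the cells meet walls, while motion along the cells meets nothing. Radial diffusivity therefore falls with time, and axial diffusivity stays at the free value.

In scans of real muscle, axial diffusivity probably exceeds the appropriate radial D0, so equating them understates diameter and overstates permeability. Those data call for calibration against regional free fits. Here, a single isotropic diffusivity and perfectly parallel walls make the two quantities equal by construction. We will therefore use axial diffusivity without any correction.

For each geometry, we will average axial diffusivity over times above 50 ms and hold D0 at that value. We will estimate the membrane time scale τ and membrane density ζ by least squares on the radial curve, using multiple starting points because the two can trade off. Diameter will be calculated as 2√(D0·τ)/ζ.

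We will plot fitted against traced diameters, examine the residuals, and estimate uncertainty by repeating the walks with new random seeds.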